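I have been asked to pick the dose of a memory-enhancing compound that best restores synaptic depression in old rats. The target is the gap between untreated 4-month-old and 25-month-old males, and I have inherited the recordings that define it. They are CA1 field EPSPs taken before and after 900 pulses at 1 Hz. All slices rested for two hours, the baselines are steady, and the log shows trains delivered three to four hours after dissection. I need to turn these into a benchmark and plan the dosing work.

What catches my eye is that every train came within four hours of dissection. This form of long-term depression (LTD) takes hours to become fully expressible, and aged slices take longer. At four hours I should expect them to show half the adult LTD or less, although the gap may nearly close by six. Equal rest and steady baselines do not protect me. A compound that merely hastened this process would appear to restore lost capacity, so I need a new benchmark first.

1. I will log each dissection as time zero and hold slices for at least five hours at 28–30°C. The carbogenated solution will contain, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Calcium/magnesium must stay above 1.5, since a ratio of 1 delays and weakens LTD.
2. I will submerge each slice in that solution at 25–28°C, let it settle for at least 10 minutes, and take at least 10 minutes of baseline.
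3. I will start trains 5–7 hours after dissection, balanced across ages and doses. That allows about two slices per rig.
4. My measure will be percentage LTD = 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

The timing rests on one laboratory's work, so before dosing I will pilot earlier and later trains, plot LTD against elapsed time, and confirm that both ages have plateaued. I will test the age-by-time interaction with slices nested within rats, and check that 80 µM D-APV blocks LTD in my window.

If the deficit is only early, I will try 100 µM D-serine on separate slices to probe weak co-agonist site activation. It stays out of the routine bath because it can push late aged LTD above adult levels.

There may be no capacity gap to rescue. Still, nobody knows which window best represents the living brain, so I will report 3–5 and 5–7 hours separately.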